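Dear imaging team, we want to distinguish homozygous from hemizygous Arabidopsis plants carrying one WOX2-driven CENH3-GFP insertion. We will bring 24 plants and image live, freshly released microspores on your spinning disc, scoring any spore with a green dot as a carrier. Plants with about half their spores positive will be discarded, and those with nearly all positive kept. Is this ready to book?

Thank you for the details. Your test treats any signal of the right colour as proof of the transgene. Biological material often contributes at the measuring wavelength, and by different amounts as it ages. In bacterial cultures grown on tinted wood extract, for example, the medium's colour is read along with the cells, and its fading can conceal growth.

Your extra contribution would create positives. Meiocytes, tetrads and young microspores of Arabidopsis can each hold a green autofluorescent dot, whatever their genotype, until the mid-uninucleate stage. WOX2 has not yet produced visible label in the spores you propose to use. Hemizygotes, and even plants with no insertion, could all be kept as homozygotes.

Please change the stage before booking. Score late uninucleate microspores, recognisable as enlarged, vacuolate cells with one decondensed nucleus. Take stacks through that nucleus and look for a set of centromeric dots, usually five, in at least 100 spores per plant. Because findings vary among laboratories, also bring a nontransgenic plant and a known homozygote. We will image a bud series from each at the same settings, and check that only the homozygote has dots at your scoring stage.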